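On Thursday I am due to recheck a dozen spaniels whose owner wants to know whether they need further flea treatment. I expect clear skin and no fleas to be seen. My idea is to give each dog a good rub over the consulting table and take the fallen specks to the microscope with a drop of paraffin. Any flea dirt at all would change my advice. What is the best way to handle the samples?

I mustn't put everything in paraffin. With brushings from dogs like these, wet blotting paper comes up positive more often than a slide does, especially when dirt is scarce.

I'll brush each whole dog vigorously with my fingertips, cleaning the table between dogs, and pick out hair and bloody crusts. Half can go on the slide. If that shows characteristic dirt, I have my answer.

Otherwise, I'll spread the rest on folded white blotting paper (37 × 100 mm). At ×40, I'll mark any remaining crusts and any dark red commas or round grains. Three drops of sterile water come next, then ten minutes of drying and a search for reddish halos. Those around the commas or grains count, those around crusts are false, and any others are inconclusive. When only the paper reacts, I'll look that spaniel over for scratches or bleeding.

I can't assume that two half-samples beat one whole one, but it is a sensible first try if the extra halos are really dirt. I'll act on dirt found either way, and call no dog negative until its paper is read.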